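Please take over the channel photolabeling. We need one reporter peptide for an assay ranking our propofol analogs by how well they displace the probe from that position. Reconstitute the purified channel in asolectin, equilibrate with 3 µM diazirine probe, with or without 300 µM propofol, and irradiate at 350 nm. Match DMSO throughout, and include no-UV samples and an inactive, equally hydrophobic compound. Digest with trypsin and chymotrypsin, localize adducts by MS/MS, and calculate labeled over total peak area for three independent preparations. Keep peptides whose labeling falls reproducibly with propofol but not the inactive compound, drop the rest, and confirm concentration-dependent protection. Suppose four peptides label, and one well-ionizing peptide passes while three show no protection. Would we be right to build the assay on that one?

A fall in labeling could have causes other than displacement, so I want to see which ones survive these controls. Propofol at 300 µM might screen the light, quench the reactive intermediate or change how the probe partitions into asolectin. It absorbs very little at 350 nm, which makes screening unlikely. The equally hydrophobic compound addresses general membrane effects, and the three unprotected peptides help further, because a general loss of probe or light should have reduced their labeling too.

Then I consider the peak areas. An adduct can change ionization, recovery and protease cleavage, so labeled over total area is not true occupancy. Here, though, the same labeled and unlabeled species are compared across competitor concentrations after identical processing. Their response differences should stay roughly constant, preserving the order of protection, particularly at the low labeling yields typical of diazirines. Good ionization improves precision without creating selective protection, and the no-UV samples guard against a misassigned background peak.

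Does discarding three peptides bias the result? It would if we claimed that propofol binds at only one site, since weak sites or mixed labeling can escape detection. Our goal is just one reporter, however, and an unprotected peptide offers no useful signal for ranking competitors. Three independent preparations and the subsequent concentration series make a chance winner among four candidates unlikely.

The remaining possibility is that propofol binds elsewhere and shifts the channel into a state that labels poorly at this position. Concentration dependence cannot exclude that. It would matter for proving direct contact or reporting binding constants, but the assay would still rank how effectively analogs reduce probe labeling there under fixed conditions, which is the practical measure of displacement we need.

I would go ahead as planned and build the assay on that peptide. I am fairly confident that the risk of an artifactual reporter is low, given selective, reproducible and concentration-dependent protection at a localized adduct.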